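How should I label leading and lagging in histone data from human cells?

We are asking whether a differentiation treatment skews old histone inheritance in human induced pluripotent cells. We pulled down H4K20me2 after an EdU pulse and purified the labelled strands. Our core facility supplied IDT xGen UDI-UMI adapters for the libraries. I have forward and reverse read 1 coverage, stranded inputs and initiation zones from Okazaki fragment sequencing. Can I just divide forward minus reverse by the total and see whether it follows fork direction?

For your kit, subtract the other way round: **(R − F)/(R + F)**, where F and R are forward and reverse read 1 signal after normalisation and input subtraction. In SCAR-seq, xGen UDI-UMI adapters are reported to yield the strand complementary to the new DNA. That is a property of the library, so working in human cells does not remove it. Ask the core whether its coverage files already swap strands, because two corrections cancel.

Once corrected, a profile that rises from negative on the left of an initiation zone to positive on the right means leading-strand enrichment. Your proposed calculation would give that shape for lagging-strand enrichment. Comparing with fork direction cannot expose the mistake, because you do not yet know which way your treatment acts.

Support for the reversal is limited to a methods note relaying the manufacturer's information, so test it. You could put mouse MCM2-2A stem cells through the same preparation and code, using the mouse genome and initiation zones. Their H4K20me2 should lean strongly towards the leading strand. If you see the opposite, reverse your convention for every sample.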